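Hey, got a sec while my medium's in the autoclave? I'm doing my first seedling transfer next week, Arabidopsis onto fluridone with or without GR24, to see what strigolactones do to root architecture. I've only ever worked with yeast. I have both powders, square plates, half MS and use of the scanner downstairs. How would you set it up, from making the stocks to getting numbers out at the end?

I'd run solvent, 1 µM fluridone, 1 µM GR24 and both. Make 10 mM stocks, fluridone in DMSO and GR24 in dry acetone, and freeze in dark aliquots. Add to half MS (pH 5.7, 1% agar, 1% sucrose) at 50°C, matching solvents throughout. Pour fresh, since GR24 hydrolyses.

Surface sterilise seed now, chill for two days, then grow vertically on plain plates for five days at 22°C under long days. Lift seedlings under the cotyledons, never gripping roots, onto four plates per treatment, six each. Mark tips and seal with micropore tape.

Scan daily at 600 dpi. At days four and seven, measure primary growth and count laterals above and below the mark separately in Fiji, averaging by plate across three runs. Fluridone can add laterals above, apparently through a temporary auxin rise, while reducing them below, so totals can hide both effects.

Expect bleaching. Fluridone blocks carotenoids and lowers ABA too, and GR24 is unlikely to restore elongation, so confirm any strigolactone role with a max4 mutant, with and without fluridone.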